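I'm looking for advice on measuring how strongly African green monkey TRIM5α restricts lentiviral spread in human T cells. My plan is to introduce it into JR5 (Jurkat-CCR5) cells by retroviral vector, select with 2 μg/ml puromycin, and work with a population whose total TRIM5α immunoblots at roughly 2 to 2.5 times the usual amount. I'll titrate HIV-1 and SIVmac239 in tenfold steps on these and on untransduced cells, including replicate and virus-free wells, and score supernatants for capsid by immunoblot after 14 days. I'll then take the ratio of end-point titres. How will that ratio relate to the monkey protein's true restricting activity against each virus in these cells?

The ratio of untransduced to transduced titres should be a fair measure of how strongly the monkey protein restricts each virus's spread at this expression level, to within roughly one tenfold dilution step. Expect it to be well above one for both viruses, since African green monkey TRIM5α can recognize both capsids.

Could the extra TRIM5α inhibit replication nonspecifically? That would require enough protein to impair the cells or trigger a general antiviral state, which is a concern with gross overexpression. A total of 2 to 2.5 times normal means you have added only about as much as the cells already make, or slightly more. That is very unlikely to shift an end point by even one dilution. Restriction depends on capsid recognition, and the endogenous human protein, which acts weakly on these viruses, is present in both populations.

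Comparing each stock against itself also cancels differences in starting infectivity. Report the results as fold restriction of spreading infection over 14 days, using a lower bound if no transduced well turns positive.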